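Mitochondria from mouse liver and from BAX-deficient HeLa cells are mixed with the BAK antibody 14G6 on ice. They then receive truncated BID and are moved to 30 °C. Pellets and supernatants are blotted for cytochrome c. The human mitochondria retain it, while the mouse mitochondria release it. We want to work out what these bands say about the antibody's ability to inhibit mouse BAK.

Start with what a band records. BID activates free BAK, activation destroys the folded epitope, and cytochrome c escapes irreversibly. Protection therefore depends mainly on the fraction of BAK already bound when BID arrives.

Call that fraction f. With antibody sites in excess at concentration C, binding and dissociation give

df/dt = kon × C × (1 − f) − koff × f.

Setting this to zero, with KD = koff/kon, gives the plateau C/(C + KD). Integrating from f = 0 gives

f(t) = [C/(C + KD)] × [1 − exp(−(kon × C + koff) × t)].

Since exp(−3) is about 0.05, reaching 95% of the plateau takes 3/(kon × C + koff).

Release can thus mean either a low plateau or a plateau never reached. Cold generally slows binding, and mouse BAK already associates slowly with 14G6, possibly because a loop beside the epitope resists displacement. Human BAK can be covered on ice while mouse BAK remains free. Warming after BID addition is too late, because activation starts too. The procedure follows from this.

1. **Pre-incubate at 30 °C before adding BID.** Start with 0.1 mg/mL antibody for 30 minutes, with parallel samples of both species on ice.
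2. Check binding in aliquots by native gel shift.
3. Add BID and measure release, which should fall as binding rises. Because heat can activate BAK, include equally warmed samples lacking BID, with and without antibody.
4. For partial inhibition, extend the time until binding plateaus, then raise C. The starting dose supplies about 1.3 µM sites, so a KD near 1 µM leaves almost half the target free however long you wait.
5. State reactivity with its conditions, treating an ice-only negative as inconclusive.

Constants from soluble protein at 25 °C are rough guides for membranes and do not apply on ice, so let the gel shift settle whether binding occurred.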